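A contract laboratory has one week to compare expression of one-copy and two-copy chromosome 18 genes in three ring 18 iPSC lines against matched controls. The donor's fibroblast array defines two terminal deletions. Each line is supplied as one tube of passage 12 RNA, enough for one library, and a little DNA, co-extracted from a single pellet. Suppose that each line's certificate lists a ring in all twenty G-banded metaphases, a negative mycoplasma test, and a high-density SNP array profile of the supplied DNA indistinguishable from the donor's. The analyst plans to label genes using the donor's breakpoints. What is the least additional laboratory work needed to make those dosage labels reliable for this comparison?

Our labels would fail if the cells that yielded the RNA no longer carried the donor's deletions. That is a real possibility with ring chromosomes, because iPSCs can lose the ring and duplicate the normal homologue, then outgrow their neighbours. Genes we called one-copy would be two-copy, and their normal expression would look like dosage compensation. Twenty ring-bearing metaphases argue against this, although we would hesitate to rely on them alone, since they could come from a different passage.

The array closes that gap, because it was run on the supplied DNA, which came from the same pellet as the RNA. Had the normal homologue replaced the ring, we would see restored copy number at both ends and loss of heterozygosity along the rest of chromosome 18. Simple ring loss, a doubled ring or further erosion of its ends would also change the intensities or allele frequencies. A profile indistinguishable from the donor's excludes each of these at any substantial level, and shows that the breakpoints carry over to within the array's resolution.

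Could a minority population still be hiding? We might miss five or ten percent of corrected cells, but that would move average dosage in the deleted regions from one copy to about 1.1, leaving the classes well separated. A qPCR assay would hardly resolve that better, and fresh karyotyping or FISH would require cells other than those being sequenced. Any gene straddling a breakpoint is a matter of ordinary annotation and needs no bench time.

We need no additional laboratory work. We can label the genes from the donor's breakpoints with high confidence, because dosage has already been verified in the very pellets that supplied the RNA, and spend the week on the libraries and the comparison.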